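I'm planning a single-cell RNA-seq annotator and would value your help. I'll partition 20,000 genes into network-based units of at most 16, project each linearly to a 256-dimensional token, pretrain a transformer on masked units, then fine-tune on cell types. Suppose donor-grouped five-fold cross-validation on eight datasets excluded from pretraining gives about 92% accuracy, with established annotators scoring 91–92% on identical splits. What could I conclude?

My first question is whether packing genes into units could blur the markers that separate cell types. That could happen if their values were averaged, but here at most 16 values are projected into 256 dimensions. Such a linear map can preserve every input, and will generally do so unless the learned weights collapse. The tokenisation therefore imposes no real bottleneck. A practically important loss further along should also leave accuracy below that of the established annotators, and it does not.

Next I consider whether the score could be inflated by leakage. Grouping folds by donor keeps each person's cells out of their own training set, the eight datasets were excluded from pretraining, and the competitors use identical splits. Those choices close the main routes, so I see a fair comparison. Overall accuracy does mostly reflect common cell types, which means any specific claim about rare ones would need per-class results, but it does not undermine the overall finding.

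I would conclude that the model annotates cells from unseen donors about as accurately as established methods on these datasets, with no evident accuracy cost from grouping genes. It does so with as few as roughly 1,250 tokens for 20,000 genes, or more if many units are small. A margin of zero to one point supports comparable performance, without establishing superiority. Claims of faster running would need timings, and crediting the network grouping or pretraining specifically would need comparisons with random groups and with no pretraining.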